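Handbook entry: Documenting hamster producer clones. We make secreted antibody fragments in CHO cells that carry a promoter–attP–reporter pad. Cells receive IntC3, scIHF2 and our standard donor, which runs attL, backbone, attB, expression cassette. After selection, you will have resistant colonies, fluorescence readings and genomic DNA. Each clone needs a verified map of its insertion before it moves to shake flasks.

1. Start the map by breaking the donor at attL. IntC3 tends to use this site even when attB is available, and it does not remove the backbone first. Write promoter, attP, backbone, attB, cassette, attL, reporter.

2. Sketch attB insertion and backbone-free insertion beside it. Support for the attL preference is narrow and comes from human cells, so our hamster pad may behave differently.

3. Amplify from pad promoter into backbone and from the cassette's far end into the reporter. Run reactions for both alternative maps on the same plate, because a screen built only on the textbook attB reaction can reject all your targeted clones.

4. Assign no route from resistance or fluorescence, since different structures can give the same phenotype.

5. Subclone, sequence both junctions and check internal order by PCR, since colonies can be mixed or rearranged. Count copies with a Southern fragment extending into flanking DNA.

6. Log each independent clone's route, so that we learn which one predominates in CHO cells.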